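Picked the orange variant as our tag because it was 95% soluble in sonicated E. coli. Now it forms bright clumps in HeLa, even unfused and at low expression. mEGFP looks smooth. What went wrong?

My best bet is that the orange protein aggregates, and your bacterial test missed it. Fluorescent proteins can stay bright while aggregated, and sonication can disperse that material into the supernatant, so the 95% only shows that it was extractable by sonication. Oligomers stay in the supernatant too, and many orange and red proteins descend from tetramers and retain some stickiness. Since it clumps unfused at low expression and mEGFP doesn't, the variant itself is the problem.

The close runner-up is that the clumps are lysosomes. Many coral-derived proteins resist acid and proteases, so they keep glowing after autophagy delivers them there, whereas mEGFP is quenched. A less likely cause is poor folding at 37 °C, worth considering if your bacteria were grown cooler.

To tell these apart, image live cells with a far-red lysosomal stain such as LysoTracker Deep Red at about 50 nM for 30 minutes, looking at roughly 12, 24 and 48 hours after transfection. Include an unstained well to check bleed-through. Small, mobile dots that build up over days and overlap the stain are lysosomal, and imaging earlier or using a short induction may be enough. Clumps that appear early and don't overlap suggest aggregation. If those disappear in cells grown at 30 to 32 °C, suspect folding. Neither is likely to be cured by a new linker or less DNA.

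Sonication doesn't always inflate solubility, so check by splitting E. coli cultures of the variant and mEGFP. Sonicate half, and rock half in the mild detergent B-PER at 4 mL per gram for 15 minutes. Spin above 20,000 g for 10 minutes and compare supernatant and pellet fluorescence. If mEGFP extracts well both ways but the orange needs sonication, suspect aggregation and screen future tags with B-PER.

In practice, I'd switch tags now. Use mEGFP if the green channel is free. Otherwise, try mScarlet-I or mScarlet3, or mKO2 if you need true orange, testing two side by side because these can also collect in lysosomes. HaloTag with a TMR or JF549 ligand is a good fallback in the same channel, at the cost of a labelling step.

Before recloning everything, check each candidate unfused in HeLa at your longest imaging time, then confirm that the fusion localises like its mEGFP counterpart. If you are developing the variant itself, add the OSER assay to your screen to catch oligomerisation in cells, which even good detergent extraction doesn't rule out.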